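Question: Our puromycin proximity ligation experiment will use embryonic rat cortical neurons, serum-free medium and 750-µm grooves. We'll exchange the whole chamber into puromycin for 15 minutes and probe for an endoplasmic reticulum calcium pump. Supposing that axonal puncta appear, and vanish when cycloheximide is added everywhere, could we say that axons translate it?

Best answer: Your design lets two connected places generate the same signal. Whenever that happens, the weaker may get credit for the stronger one's output. In single-cell secretion assays, for instance, antibody wanders through shared liquid and marks cells that released none.

Here axons could get credit for the cell bodies' work, and cycloheximide would erase both contributions. You could claim only newly synthesised protein in axons, of unresolved origin.

Distance and a brief pulse won't rescue the claim, because soma-only puromycin can give axonal puncta under these conditions. Nobody knows the route. Restrict puromycin to axons, keep that side's volume lower, and fix straight away. Look for blank cell bodies and axonal signal above an inhibitor-pretreated background. Also run soma-only sister chambers to measure crossover for your pump.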